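Poor penetration makes measurements fall short, especially in the least accessible samples.

In pipe biofilms, large cell clusters may take up stain only around the rim, probably because dye struggles to get further. Images then miss the most biomass just where growth is greatest, making an increase resemble a plateau.

In cellulose analysis, an hour in acid dissolves fine powders but leaves residue from some coarse ones, probably because of dense packing. These falsely seem poorer in glucose. Both methods confuse access with amount.

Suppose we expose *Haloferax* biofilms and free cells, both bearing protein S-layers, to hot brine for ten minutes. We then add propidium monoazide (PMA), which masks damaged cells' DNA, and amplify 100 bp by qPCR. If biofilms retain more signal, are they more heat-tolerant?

These samples differ in how much material a reagent must cross, which alone can produce unequal responses.

| Agent | Likely obstacle | Undercounted |
|---|---|---|
| Stain | Cluster | Biomass |
| Acid | Packed powder | Glucose |
| PMA | S-layer and matrix | Dead cells |

The tolerance could therefore be false. Unlike powder, however, cells must be opened up without harming their membranes.

Start from the *Halobacterium salinarum* method:

- Lower the salt, which weakens PMA, to 2 M NaCl, with 15% sucrose for support.
- Disaggregate S-layers with 5 mM EDTA, then use 50 µM PMA. Biofilms need 20 mM and 100 µM.
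- Amplify about 580 bp. Suppression exceeds ten cycles, versus six without EDTA or three with short targets.

Before comparing *Haloferax* samples, confirm for each growth form that live controls barely shift and killed controls shift at least ten cycles.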